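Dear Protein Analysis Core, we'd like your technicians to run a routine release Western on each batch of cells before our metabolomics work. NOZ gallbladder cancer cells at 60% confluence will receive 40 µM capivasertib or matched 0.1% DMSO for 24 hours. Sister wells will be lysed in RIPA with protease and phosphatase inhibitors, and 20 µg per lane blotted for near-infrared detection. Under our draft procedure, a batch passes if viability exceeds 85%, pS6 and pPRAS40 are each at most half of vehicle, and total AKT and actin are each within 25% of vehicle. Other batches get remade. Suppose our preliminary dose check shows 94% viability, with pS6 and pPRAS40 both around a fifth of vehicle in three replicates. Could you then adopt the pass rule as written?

Your dose check supports much of the rule. Viability of 94% clears the cutoff, and both phosphorylation signals sit well below half of vehicle, so ordinary blot variation should rarely fail them. At 40 µM, off-target effects could matter for interpreting the metabolomics, but they don't prevent a release test from confirming consistent treatment. The DMSO is matched, sister wells are a reasonable proxy, and near-infrared detection suits these comparisons.

What you haven't reported is total AKT or actin, and either can fail a batch. I have little reason to expect a large actin change in viable cells loaded by equal protein. AKT is different, because it spends those 24 hours bound to the drug. Capivasertib occupies the ATP site and characteristically leaves AKT hyperphosphorylated while blocking its output, both by protecting it from phosphatases and by relieving upstream feedback. You are right to leave phospho-AKT out of the rule, but the total AKT criterion still assumes that this altered protein gives an unchanged band. A day of inhibition and feedback could change its abundance, and some total AKT antibodies recognise the C-terminal region, where phosphorylation could affect binding.

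I can't say that the signal will move by more than 25% in NOZ cells, and it may well stay put. If it does move as part of the drug response, however, correctly treated batches would fail repeatedly, and remaking them would fix nothing. The rule might even favour batches with weaker drug exposure. Your three replicates don't address this, but their lysates could answer it with one blot.

I'm confident in the viability and phosphorylation limits, but I wouldn't adopt the whole rule yet. Send us the three preliminary lysate pairs, and we'll measure total AKT and actin against a total protein stain, using the intended release antibodies. If both sit comfortably within 25% of vehicle, we'll adopt the rule as written. If either shifts reproducibly with treatment, we'll replace that criterion with total protein loading before routine testing starts.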